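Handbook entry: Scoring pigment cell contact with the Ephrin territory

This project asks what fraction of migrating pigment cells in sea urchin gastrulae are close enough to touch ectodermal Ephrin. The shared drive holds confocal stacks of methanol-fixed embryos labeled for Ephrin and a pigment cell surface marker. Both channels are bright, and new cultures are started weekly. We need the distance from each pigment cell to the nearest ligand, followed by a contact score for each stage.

Make these measurements on new embryos fixed in PEM (PIPES, EGTA and magnesium) with formaldehyde. Most Ephrin signal lies on cytonemes, fine actin-containing projections that extend up to 15 µm from the basal ectoderm. Methanol and routine formaldehyde both lose them while leaving the ectoderm convincingly stained, so a cell that touched Ephrin in life can be scored as distant.

1. Make fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. This buffer probably protects projections by removing calcium and stabilizing the cytoskeleton during crosslinking.
2. Run a phalloidin-stained pilot using steps 3–5, comparing PEM with and without 0.2% Triton X-100 against seawater formaldehyde. The concentrations, volumes and temperature are conventional starting values. Choose the variant that retains long basal threads and an intact blastocoel, since good overall shape is insufficient. Also check that the pigment cell marker tolerates it.
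3. Concentrate live embryos and draw off nearly all the seawater, because its calcium uses up EGTA.
4. Add at least 20 volumes of fixative to dilute what remains. Let the embryos settle for 20 minutes at room temperature.
5. Wash gently in PBS to spare the projections, then block and stain.
6. Image the ectoderm in profile by confocal microscopy, finding its basal surface with DIC. Include at least 15 µm of blastocoel to capture the tips.
7. Confirm that Ephrin-positive threads contain actin and that ventral cytonemes, which lack Ephrin, are negative. Image live embryos expressing membrane GFP to establish that the threads precede fixation.
8. Measure from each pigment cell's surface to the nearest Ephrin-positive structure, including threads. Use one contact threshold for all stages, and exclude the methanol stacks because they can inflate distances.

Report the result as apparent contact. It does not establish that signaling requires cytonemes.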